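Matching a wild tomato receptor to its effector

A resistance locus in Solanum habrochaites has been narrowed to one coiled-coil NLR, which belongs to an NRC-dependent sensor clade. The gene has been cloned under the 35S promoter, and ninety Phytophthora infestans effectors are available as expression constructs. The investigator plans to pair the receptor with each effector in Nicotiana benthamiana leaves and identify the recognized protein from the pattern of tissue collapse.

The important detail is that a tomato sensor will be signaling through another species' helpers. Such a pairing can fire without an effector, so that all ninety spots die. A weaker promoter may not stop this, and adding a tomato helper leaves the resident ones in place. The remedy is to replace them.

1. Grow wild-type and nrc2/3/4 knockout plants. Clone the S. habrochaites NRCs and their N. benthamiana counterparts under 35S.
2. Express the sensor alone in both genotypes. Death confined to wild type implicates the resident helpers. A sensor that is quiet and functional in wild type needs no replacement.
3. In the knockout, express each helper with and without the sensor. Select a donor helper that causes no death in either case, trying NRC2 first if the sensor depends on it. Some donor helpers also fire without an effector, so origin alone is insufficient.
4. Verify that the selected helper supports death with a known compatible sensor and effector, since an inactive helper would also look quiet.
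5. Infiltrate knockout leaves with sensor, selected helper and one effector in every test spot. Begin at an OD600 of 0.2 and score after three days.
6. Include sensor plus helper as the negative control and the known pair plus helper as the positive control. Retest each hit with an unrelated sensor and the same helper, which should leave the tissue alive.

If the donor tolerates agroinfiltration, screen the library there first and carry forward only effectors that kill resistant but not susceptible accessions. Co-expressing sensor and effector in a susceptible donor accession also avoids the foreign helpers.

Finally, confirm resistance by infecting stable transformants, because responding to an overexpressed effector does not guarantee protection. Evidence for helper mismatch is narrow, and its mechanism and frequency are unknown, so let steps 2 and 3 decide for each sensor.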